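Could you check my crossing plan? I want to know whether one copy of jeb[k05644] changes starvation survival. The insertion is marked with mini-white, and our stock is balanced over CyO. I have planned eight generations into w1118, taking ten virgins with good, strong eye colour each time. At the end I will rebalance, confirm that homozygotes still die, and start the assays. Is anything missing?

Picking strong colour and confirming lethality is the customary routine, but it can lose your allele without warning. A balanced chromosome can hide a second insertion, which recombines away in unbalanced females. For jeb[k05644], orange eyes mark the intended insertion and red eyes mark another. Both are homozygous lethal, so either would pass your final test.

Compare females of equal age at every generation, and found a separate line from each shade, including the faintest. Once the founders have bred, run a PCR with one primer in the transposon and one in the flanking jeb sequence. Include a transposon-internal reaction and a genomic control, and test the original stock and w1118 alongside. Keep junction-positive lines. They may still hold both insertions, so cross until carriers give one pigmented shade, then genotype again.

Before starving any flies, measure jeb mRNA against wild-type siblings. A true heterozygote may be down by only a quarter, while the wrong line can show increased expression. Keep that line as an extra control. Paler is not known to be correct in other stocks, so always let PCR decide.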